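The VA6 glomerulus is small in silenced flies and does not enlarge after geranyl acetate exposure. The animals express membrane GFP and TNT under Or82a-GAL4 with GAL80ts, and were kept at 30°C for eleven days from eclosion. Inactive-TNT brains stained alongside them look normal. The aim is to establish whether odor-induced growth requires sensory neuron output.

Suspect toxin damage before concluding that growth requires output. Strong TNT expression can injure axons, especially in young adults, and normal inactive controls cannot exclude this. Examine the stacks blind for beading, breaks and axon loss.

Repeat with less toxin in older animals. Rear at 17°C, age adults there for about eight days, and limit induction and odor treatment to around four days at 27.5°C. This may not eliminate injury. If it persists, start later, lower the temperature or finish sooner, always confirming the block through projection neuron imaging.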